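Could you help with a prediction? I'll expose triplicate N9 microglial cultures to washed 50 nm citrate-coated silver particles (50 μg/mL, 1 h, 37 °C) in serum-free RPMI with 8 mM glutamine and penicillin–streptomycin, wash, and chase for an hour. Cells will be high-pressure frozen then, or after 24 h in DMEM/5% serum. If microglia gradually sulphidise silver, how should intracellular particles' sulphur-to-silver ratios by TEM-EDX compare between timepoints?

Sulphidation converts metallic silver, with an atomic sulphur-to-silver ratio near zero, towards Ag2S, with a ratio of 0.5. One question is whether RPMI could do this before uptake. It contains cystine, methionine and a little glutathione, but no added sulphide, and these compounds and penicillin are poor sulphide donors over one hour. Some surface dissolution or thiol adsorption is plausible, but only roughly 3% of the atoms in a 50 nm particle lie at its surface. Masking a later increase would require extensive conversion, which is unlikely. Both groups also share this exposure, so the early sample captures its contribution.

The later serum-containing medium supplies more sulphur, but washing and chasing leave most remaining particles inside cells, limiting direct reaction with it. Cellular sulphur adds background at both times and can be assessed from adjacent cytoplasm.

The ratio should therefore be higher after 24 h. Early particles should be mostly intact silver with little sulphur above background, whereas later ones should show sulphur-rich rims or nearby fine deposits. Fully converted regions may approach 0.5, while measurements including a surviving metallic core will remain lower.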